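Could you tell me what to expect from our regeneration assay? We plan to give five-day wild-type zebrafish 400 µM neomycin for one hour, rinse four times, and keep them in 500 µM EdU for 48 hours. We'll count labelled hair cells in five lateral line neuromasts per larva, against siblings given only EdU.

Whenever measurement starts after treatment stops, I ask whether the response could already have faded. Bacteria in antibiotic-dosed tank water, for example, can look ordinary a week after dosing despite having shifted during it.

For that to matter here, precursors would need time to complete DNA replication before the rinse. That is probably why EdU supplied after 24 hours of gentamicin can miss the increase, and why it should accompany the drug in that design.

Your exposure lasts only an hour. The proliferative peak, about 12 to 21 hours after injury, falls comfortably within your labelling period. Expect clearly more labelled hair cells in treated larvae, likely severalfold, with a few in controls from normal growth. Go ahead with EdU from washout, score the same neuromasts in each fish, and average per larva.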